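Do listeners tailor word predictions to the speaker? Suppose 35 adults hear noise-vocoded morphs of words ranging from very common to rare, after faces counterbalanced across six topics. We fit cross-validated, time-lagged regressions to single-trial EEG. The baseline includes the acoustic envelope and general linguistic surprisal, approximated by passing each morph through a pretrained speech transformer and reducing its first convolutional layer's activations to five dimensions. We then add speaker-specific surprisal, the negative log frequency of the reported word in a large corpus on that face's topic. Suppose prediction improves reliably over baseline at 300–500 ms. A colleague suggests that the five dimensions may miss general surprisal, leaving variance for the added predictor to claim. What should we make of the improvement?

I first want to know what the baseline actually contains. The first convolutional layer of a speech transformer sees only a few milliseconds to tens of milliseconds of waveform and behaves much like a filter bank. It comes before the layers that integrate context, and its activations are not word probabilities. Five dimensions of it give me another acoustic description. Keeping fifty would hardly help, because the lexical information is largely missing before the reduction.

Next I ask what the added predictor carries. Negative log frequency in a topic corpus combines how rare a word is generally with how unusual it is for that topic. Common words tend to be common everywhere, and these words run from very common to rare, so general frequency probably accounts for much of the predictor's variance. Word frequency is also well known to affect the N400 at 300–500 ms. A listener who ignored the faces entirely could therefore produce this improvement, and the ordinary frequency effect could easily be as large as any speaker effect.

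Counterbalancing does not rescue the comparison, since a rare word remains generally rare whichever face precedes it. Cross-validation does not either, because a real frequency effect generalises to held-out trials.

So I think the colleague is right about the uncontrolled variance, though its main cause is the choice of layer. The improvement suggests sensitivity to lexical probability, quite possibly plain word frequency, and does not yet show tailoring to the speaker. I would add the reported word's negative log frequency from a general or pooled corpus to the baseline, with the same time lags, and test the topic predictor again. I would also compare the correct face's corpus against mismatched corpora for the same reported words. An advantage for the correct topic that survives those controls would support speaker-specific prediction.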